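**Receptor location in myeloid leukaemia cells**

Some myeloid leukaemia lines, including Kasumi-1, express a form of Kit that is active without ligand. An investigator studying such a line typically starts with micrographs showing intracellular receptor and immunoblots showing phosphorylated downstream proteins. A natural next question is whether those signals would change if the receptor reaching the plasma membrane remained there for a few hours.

The mature Kit band on a blot reflects a balance between production and destruction, and an uptake inhibitor can shift that balance. In neoplastic mast cells, mutant Kit enters by clathrin-coated pits and is broken down slowly. Obstructing those pits apparently redirects it into a raft-dependent pathway that depletes it within about three hours. A clathrin inhibitor alone thus confounds location with quantity. Filipin has little effect on Kit by itself, but is needed to close this alternative pathway.

1. Make DMSO stocks of Pitstop 2 and filipin. The latter must be fresh and kept dark.
2. Assign paired imaging and lysis cultures to solvent, Pitstop 2, filipin, or both compounds.
3. Dose at time zero with 50 µM Pitstop 2 and 1 µg/mL filipin, as assigned, and hold at 37 °C for three hours without washing.
4. Fix the imaging cultures for 20 minutes in 4% paraformaldehyde. Permeabilise them and label Kit and transferrin receptor.
5. Immunoblot the partner cultures for these receptors and PI3K p85, resolving the mature (about 160 kDa) and immature (about 145 kDa) forms of Kit.
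6. Divide mature Kit by p85 and compare each value with the solvent control.

Retention is demonstrated only when surface labelling accompanies a preserved mature band. The expected pattern is loss under Pitstop 2 and recovery under both compounds. Where recovery fails, adjust the filipin dose while checking that membranes remain intact, and consider sequestration by serum. Afterwards, express each phosphoprotein relative to its total, and consult the filipin culture for effects of cholesterol disturbance.

The rescue is supported only qualitatively, in one mouse mast cell line, and other laboratories report mixed outcomes. Its signalling consequences remain unsettled. The full comparison must therefore be performed in any leukaemia line before the method is relied upon.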